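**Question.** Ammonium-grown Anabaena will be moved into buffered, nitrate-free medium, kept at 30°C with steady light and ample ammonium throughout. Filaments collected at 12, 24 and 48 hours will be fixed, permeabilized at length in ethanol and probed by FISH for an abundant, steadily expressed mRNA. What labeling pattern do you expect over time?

**Model answer.** A probe applied from outside can give a false dip if cells become less permeable partway through a series. This schedule resembles a nitrogen step-down, in which heterocysts lose signal near 24 hours and recover it by 48, probably because their envelope is tight at first and leaks later.

That gap requires heterocysts. Although this medium lacks nitrate, its ammonium supplies combined nitrogen and represses differentiation. The filaments remain vegetative, so no heterocyst envelope forms.

I expect labeling along the filaments at all three times, with no blind interval. I would keep the schedule and apply the ordinary pigment correction from unprobed cells.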